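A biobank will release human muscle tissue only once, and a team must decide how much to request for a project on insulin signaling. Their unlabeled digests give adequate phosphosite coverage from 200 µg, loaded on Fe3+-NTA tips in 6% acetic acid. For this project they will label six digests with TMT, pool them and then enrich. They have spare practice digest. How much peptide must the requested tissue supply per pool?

A phosphopeptide's signal is proportional to input times recovery. Matching the earlier precursor signal therefore requires roughly:

Pooled input = 200 µg × unlabeled recovery / labeled recovery.

The recoveries do not cancel, because tagged phosphopeptides can pass through Fe3+-NTA in 6% acetic acid. If recovery halves, the request doubles. Recovery does cancel in reporter ratios, since pooled channels share each loss, so ratios cannot supply this number.

First raise labeled recovery. Equilibrate and load in aqueous 0.5% acetic acid, near pH 3, without acetonitrile. The gain varies, so divide a labeled practice pool between this buffer and the old one.

Then measure it. Whatever misses the first eluate may remain in the flow-through and washes, so dry, desalt and re-enrich those in the mild buffer. With first and second eluate areas E and F, recovery is approximately E/(E+F). Peptide that never binds is absent from the denominator, making this optimistic. For the final request, divide the signal of labeled standards added before enrichment by that of equal amounts added afterward, and obtain unlabeled recovery likewise.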